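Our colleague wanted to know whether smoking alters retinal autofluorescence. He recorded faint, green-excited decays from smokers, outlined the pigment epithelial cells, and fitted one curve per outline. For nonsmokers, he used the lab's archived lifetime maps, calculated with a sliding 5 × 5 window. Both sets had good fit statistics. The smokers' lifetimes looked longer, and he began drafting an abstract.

His analysis alone could produce that difference. Pooling photons by cell tends to lengthen fitted lifetimes in dim retinal data, perhaps by revealing the slow tail, and good fit statistics cannot exclude this. He should sum raw histograms per cell in both groups and apply the same biexponential maximum-likelihood fit. Because laboratories report mixed results, and counts and estimators matter, he should also measure the offset by processing identical recordings both ways. Any claims about individual cells should use phasor coordinates, since fit components remain poorly repeatable.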